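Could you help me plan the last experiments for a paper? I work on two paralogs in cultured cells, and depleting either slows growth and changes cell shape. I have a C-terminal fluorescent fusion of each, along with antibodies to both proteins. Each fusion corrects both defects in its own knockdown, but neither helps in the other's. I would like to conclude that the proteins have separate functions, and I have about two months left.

Spend that time repeating the cross-rescues with untagged proteins. Your conclusion depends on two failures, and the tags could have caused either. A fusion with reduced activity or poorer access to partners may still handle its usual task while falling short on its relative's. Complete self-rescue, even in the identical assay, cannot rule this out.

1. Reclone both paralogs with their natural ends and with silent changes that resist knockdown. Use a vector that makes a fluorescent marker from a second promoter or an internal ribosome entry site.
2. Set up each knockdown with marker only, each untagged paralog and each existing fusion. Include cells given a non-targeting reagent, run everything together, and repeat independently.
3. Use your antibodies to compare the tagged, untagged and endogenous amounts of each protein. If the two forms differ substantially, adjust expression before attributing anything to the tag.
4. Measure growth and shape in marker-positive cells. Compare each condition with the unrescued knockdown to see whether it improved, and with the non-targeting control to see whether it reached normal.
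5. Where an untagged paralog rescues and its fusion fails, report that it can substitute at that expression level, and drop that claim of separate function.
6. Where it fails despite adequate expression and self-rescue, and restoring the depleted protein works, report evidence for a specific function. If any of those controls fails, the question remains open.
7. Make four decisions, one for each direction and phenotype. Substitution can run one way only, or cover growth but not shape.

You may well confirm what you have, since tagged and untagged proteins often behave alike. The evidence that they can diverge in this way is narrow and gives no frequency, which is why you should run them together. If time runs out, state that each fusion rescued only its own depletion and that substitution by the native proteins has yet to be tested.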